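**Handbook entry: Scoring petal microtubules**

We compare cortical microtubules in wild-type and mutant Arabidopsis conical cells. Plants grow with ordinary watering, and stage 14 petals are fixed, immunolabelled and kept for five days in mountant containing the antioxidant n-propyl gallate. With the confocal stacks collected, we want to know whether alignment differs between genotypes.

Blaming disordered arrays on the antioxidant would be a mistake. Scavengers matter during growth, when repeated potassium iodide, for example, can lower H2O2 yet raise superoxide. Labs differ on this, so check both species when dosing live buds. These petals were fixed before meeting any scavenger, so score them normally.

1. Select mid-blade adaxial cells, because shape varies with position.
2. Measure alignment blind to genotype to prevent bias.
3. Compare plant averages between genotypes, because plants are the independent replicates.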